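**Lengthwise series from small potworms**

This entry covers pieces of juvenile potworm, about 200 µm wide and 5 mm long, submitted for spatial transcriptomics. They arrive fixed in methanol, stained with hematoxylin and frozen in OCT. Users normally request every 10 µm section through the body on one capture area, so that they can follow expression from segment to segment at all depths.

Transfer each piece to a precut bed. Aligning the original block cannot level a worm that froze askew, and one degree of slope costs nearly half the full-length sections.

1. Freeze blank OCT on the chuck and shave it flat over an area exceeding the worm. This surface is now the cutting plane.
2. Lock the head and mark the chuck's orientation, because moving either loses that plane.
3. Pare the old OCT from the cold piece, since leftovers lift one end.
4. Place the worm in contact with the bed throughout, softening it minimally if bowed. This contact is what levels it.
5. Cover it with chilled OCT and freeze promptly, so that the bed stays solid.
6. Retract the head, reseat to the mark and equilibrate, to avoid gouging the block.
7. Save sections from the first trace, since there are only about 20. Keep their OCT separate to help adhesion.

Validation is sparse and covers only fixed material. Before using valuable samples, compare RNA integrity in spares processed with and without transfer.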